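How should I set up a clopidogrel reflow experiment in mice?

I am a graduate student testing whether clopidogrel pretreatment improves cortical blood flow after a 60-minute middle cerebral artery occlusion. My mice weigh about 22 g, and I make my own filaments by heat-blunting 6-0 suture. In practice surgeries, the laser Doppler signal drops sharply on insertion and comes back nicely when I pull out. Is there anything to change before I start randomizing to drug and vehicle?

**Best answer:** Yes, coat your filaments with collagen. That nice recovery means clopidogrel has almost nothing to fix. Ordinary suture is largely a removable stopper, and untreated mice can get back to 80% or so. Collagen binds and activates platelets, with the aim of leaving thrombosis behind when the suture comes out. Think of it as going from about 20 points of possible improvement to about 60.

Here is what I would do.

1. Cut pieces about 20 mm long. Get the blunting, marking and disinfecting done now, as heat and solvents can harm collagen.
2. Buy the fibrillar collagen used for platelet aggregometry. Don't assume gelatin or soluble culture collagen will work.
3. Dip the working end over and over in a 1 mg/ml suspension, then air-dry. You want about 5 µg on each piece.
4. Find your dip count with a microbalance. Twenty dried pieces should be about 100 µg heavier than before. Make every later batch the same way.
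5. Measure the tips again, keep them dry until they go in, and skip heparin.
6. Pilot coated versus bare tips of the same width in vehicle mice. Calculate 100 × signal / preocclusion baseline, insist on a drop below 20%, withdraw after 60 minutes and record for 60 more.
7. Look for flow that stays low with coating. If it bounces back, check the collagen's activity and amount. If too many mice die, reduce the load.
8. Power the drug experiment from the pilot's variance. Drop failed occlusions and perforations, but never drop a mouse just because reflow was bad.
9. Back up any flow benefit with swelling-corrected infarct volume and neurological scoring at 48 hours.

Don't skip the pilot. The deficit appears treatable, but the evidence comes from one lab, the brain thrombi are inferred, and drugs like clopidogrel have not been validated in this model.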